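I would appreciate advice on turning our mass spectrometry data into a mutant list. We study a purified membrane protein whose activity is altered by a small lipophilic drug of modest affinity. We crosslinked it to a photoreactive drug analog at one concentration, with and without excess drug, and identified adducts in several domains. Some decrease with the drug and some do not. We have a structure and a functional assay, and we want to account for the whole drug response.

Because you want a complete account, rank all the adducts before dropping any. Even a 100-fold drug excess can leave a true site labeled if the analog binds more tightly or the two share the pocket.

1. Catalog the confident adducts, marking gaps in coverage as untested.
2. Titrate the analog, for example from 3 to 100 μM in roughly threefold steps. Divide each labeled peak area by the sum of labeled and unlabeled areas, and favor early saturation.
3. Replicate the competition with as little analog as you can quantify.
4. Give first place to protected sites that label at low concentration, unless deleting their domain preserves the response. Give second place to reproducible, unprotected sites that label at low concentration, advancing those with independent structural or functional support. Leave nonsaturating sites until last.
5. Dock drug and analog in the drug-stabilized conformation, allowing an offset of one or two helical turns from each adduct.
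6. Mutate the lining residues and assay baseline activity and drug effect. Return to the second group if some effect persists.

Report unprotected sites as unresolved. Some will be probe-specific or nonspecific, and the proportion that are real is not established.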